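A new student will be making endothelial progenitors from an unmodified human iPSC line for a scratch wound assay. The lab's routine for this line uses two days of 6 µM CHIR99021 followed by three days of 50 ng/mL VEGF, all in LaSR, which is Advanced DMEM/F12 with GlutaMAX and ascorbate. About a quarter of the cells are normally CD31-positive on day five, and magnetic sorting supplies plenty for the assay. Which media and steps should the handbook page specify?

Specify LaSR and follow the usual routine. Plain DMEM/F12 gives much higher purity than LaSR when dense human pluripotent cells are converted directly by many copies of doxycycline-inducible ETV2. This line has no ETV2 transgene. It passes through mesoderm in response to added signals and is then sorted, so that advice gives no reason to alter a working procedure.

1. **Begin with healthy cultures.** Maintain the line in mTeSR on Matrigel, and use undifferentiated colonies so that the starting population is uniform.
2. **Seed single cells at the lab's usual density.** Use mTeSR with 10 µM Y-27632 for the first day to help them survive dissociation. Keep the customary interval before differentiation, as density affects the response to CHIR99021.
3. **On day zero, change to LaSR with 6 µM CHIR99021.** Renew it on day one. Inhibiting GSK3 activates Wnt signaling and directs the cells toward mesoderm.
4. **On day two, change to LaSR with 50 ng/mL VEGF.** Feed daily until day five. VEGF promotes endothelial development from the mesoderm.
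5. **On day five, dissociate with Accutase.** Pass the suspension through a strainer and count it. Clumps can block the column and carry unwanted cells into the product.
6. **Sort with CD31 magnetic beads.** Follow the supplier's amounts, and keep the cells and buffer cold to limit nonspecific labeling. A mixed culture is expected before this step, and the sort is what provides the purity.
7. **Plate the positive fraction.** Use the lab's normal coating and endothelial growth medium, and record the yield as usual so that the assay wells can be seeded evenly.
8. **Grow the cells to confluence.** A complete monolayer gives the scratch a clear edge to measure.

Treat a day-five result of about one quarter CD31-positive cells as a normal batch, sort it and proceed to the wound assay.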